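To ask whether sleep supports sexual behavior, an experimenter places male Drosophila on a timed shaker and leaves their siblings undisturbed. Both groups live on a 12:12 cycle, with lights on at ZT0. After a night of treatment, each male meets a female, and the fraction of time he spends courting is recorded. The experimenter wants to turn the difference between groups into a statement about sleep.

The design follows from what a male has experienced by the time he is scored. He has been disturbed for a window of W hours, shaken for a fraction f of that window, and released at time T.

1. Choose W and T first, since they decide whether there is a deficit to explain. A single night, ZT12-ZT0, leaves courtship close to normal. The same duration placed at ZT16-ZT4 lowers it, and 16 hours ending at either ZT0 or ZT4 lowers it severely. An overnight test alone can therefore miss the effect. Use 16 hours for a strong deficit, or cross 12 and 16 hours with both end times to map it.

2. Because behavior varies through the day, give each T its own undisturbed controls. About 30 minutes after shaking ends, assay roughly 24 males per group for 10 minutes. Moving the window also moves the test, so those two influences remain entangled.

3. Mechanical exposure is S = W × f. Sixteen hours at 15 seconds per minute gives S = 16 × 0.25 = 4 hours. Undisturbed males have S = 0, so comparison with them mixes sleep loss with physical stress.

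4. To cancel exposure, fix S and T and shrink W. For eight hours, f = 4/8, or 30 seconds per minute. Compare ZT20-ZT4 at that rate with ZT12-ZT4 at 15 seconds per minute. Much stronger courtship after the short window implicates prolonged sleep loss. Shaking controls a day earlier would let them recover overnight.

5. Lost sleep does not establish sleep need, so measure rebound too, comparing parallel flies with their own baseline at the same hours. Expect rebound after the long window and little or none after the short one.

6. Courting requires movement, so record walking. Deprived males should be slower but mobile.

State conclusions for the schedule used. The pattern rests on one strain under narrow assay conditions, so pilot your own.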